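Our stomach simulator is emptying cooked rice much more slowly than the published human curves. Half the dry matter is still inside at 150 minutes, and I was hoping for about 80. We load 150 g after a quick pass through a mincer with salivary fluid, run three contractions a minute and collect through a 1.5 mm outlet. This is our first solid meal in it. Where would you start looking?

I'd start with the size of the rice going in relative to that outlet. A quick mince can leave many pieces above 1.5 mm, and sticky rice clumps readily, so emptying ends up waiting on grinding. The human pylorus is more forgiving and passes some larger pieces. Three contractions a minute is fine.

The quickest check is to wet sieve a fresh bolus and the 150-minute residue at about 1.5 mm. Mostly coarse residue means too little breakdown, while mostly fine residue suggests the rice is ready to leave but isn't being carried out. Rinsing can break up clumps, so first tilt some undiluted residue in a dish. If fine pieces move together in lumps wider than the outlet, they may need stronger mixing rather than finer mincing.

If it's coarse, mince twice or use a finer plate, aiming for a median of 1 to 2 mm, ideally matched to rice you've chewed and spat out. Use it warm and freshly cooked, since it firms on cooling. Check that your salivary fluid contains active amylase, about 75 U/mL in the bolus, and acidify gradually, because amylase keeps working until the pH falls below about 4. Pepsin won't do much to the starch. If pieces still survive, check that the contractions close far enough to squeeze them, which liquid meals would never have tested.

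If it's fine, look for a plug at the outlet, rice settled below it, or contents too thick to flow. Clear the outlet, adjust the tilt, and try about 1 mL of salivary fluid per gram of rice, with gastric secretion around 2 to 3 mL/min. If a pump controls emptying, confirm that its rate allows an 80-minute half-time with secretions included.

Before tuning much, check that the human study used a similar portion and drink, and tracked the solids. MRI volumes and breath-test half-times aren't equivalent to dry matter retention. Subtract secretion solids from your figures too.

Change one thing per run. If emptying stays slow, try a 2 to 2.5 mm outlet, then confirm the settings on a second meal so you know they aren't specific to rice.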